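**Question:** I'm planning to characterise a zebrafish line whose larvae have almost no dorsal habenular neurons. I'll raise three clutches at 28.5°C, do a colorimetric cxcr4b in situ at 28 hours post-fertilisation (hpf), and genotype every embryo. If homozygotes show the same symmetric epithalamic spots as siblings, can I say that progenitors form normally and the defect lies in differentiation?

**Best answer:** That argument treats detecting a marker as detecting a particular population. It fails wherever something else in the sample carries the marker, because the signal survives without the target. A mouse can seem colonised by an experimental bacterial strain, for example, when its own bacteria merely give the same typing result.

In your embryos, pineal projection neurons provide that second source. You could blame differentiation when the progenitors never existed.

Symmetric cxcr4b spots at 28 hpf are predominantly pineal and can be spared in mutants lacking habenular progenitors. Genuine habenular signal, where visible at all, is a few left-sided cells. You could claim only preserved epithalamic expression, probably pineal.

To place the defect, score cxcr4b at about 36 hpf, using fluorescent staining with HuC/D and a nuclear dye to distinguish the habenulae from the pineal. Follow with brn3a at 48 hpf. Losing both supports an early progenitor defect, while normal habenular cxcr4b with reduced brn3a suggests a later one.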